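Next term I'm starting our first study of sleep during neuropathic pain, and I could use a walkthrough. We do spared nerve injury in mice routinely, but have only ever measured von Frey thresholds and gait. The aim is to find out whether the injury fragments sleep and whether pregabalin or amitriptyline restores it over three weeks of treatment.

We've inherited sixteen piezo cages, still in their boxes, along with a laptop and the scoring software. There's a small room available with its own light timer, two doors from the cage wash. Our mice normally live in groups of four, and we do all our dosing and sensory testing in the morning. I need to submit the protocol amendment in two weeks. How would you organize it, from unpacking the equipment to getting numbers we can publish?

Write the amendment first, and include a small EEG/EMG cohort. Piezo cages estimate total sleep well in undrugged mice, but miss brief arousals and can score sedated stillness as sleep, so either drug could falsely appear to restore it. The error may be larger with amitriptyline, which is strongly antihistaminic, so equal piezo gains needn't mean equal sleep.

1. Request single housing for about six weeks, chronic dosing, EEG surgery, a pilot and 15% spare animals. I'd use sham plus vehicle and three injured groups receiving vehicle, pregabalin or amitriptyline. Budget twelve per group, including both sexes, plus drug-treated shams to reveal drug effects unrelated to pain.
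2. Assemble the cages this week and record them empty with the cage wash running. If vibration shows, try isolation pads or another room. Log light and temperature, and disable laptop sleep and automatic updates.
3. Once approved, pilot eight sham and eight injured mice for three weeks after surgery. Sleep changes after nerve injury can be modest, so establish a deficit and use the variance to finalize numbers. If none appears, check EEG before testing drugs.
4. For the main study, allow a week of acclimation and three baseline days, then operate and treat from days 7 to 28. Randomize every group across runs and cage positions. The four main groups need three runs, or about four months.
5. Start around 30 mg/kg pregabalin and 10 mg/kg amitriptyline daily. Your morning routine falls in their main sleep period, so dose right at lights-on and examine the next six hours separately, as both drugs clear quickly. Drinking water avoids handling, but gives less certain doses.
6. Put von Frey, gait and cage changes on one day weekly, and exclude that day from sleep analysis.
7. Record EEG and piezo together in about six mice per main group, to check agreement under each drug and count microarousals. Calculate piezo minus EEG sleep for each group, separately for light and dark. If that error differs between treatments, subtracting vehicle won't remove it, so compare the drugs on EEG total and NREM sleep.
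8. Prespecify light-phase sleep bout length as the primary outcome, with total sleep secondary. Analyze blind with fixed scoring settings, using a mixed model that accounts for mouse, run, sex and baseline.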